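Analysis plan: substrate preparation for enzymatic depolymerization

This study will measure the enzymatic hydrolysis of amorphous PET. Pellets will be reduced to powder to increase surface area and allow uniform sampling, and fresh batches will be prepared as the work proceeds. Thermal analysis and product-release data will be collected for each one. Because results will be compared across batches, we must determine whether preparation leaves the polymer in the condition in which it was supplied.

Equivalence will be judged on three quantities: crystallinity (Xc), mobile amorphous fraction (MAF) and rigid amorphous fraction (RAF). Enzymes attack MAF much more easily than RAF, and grinding can turn one into the other while Xc stays low. A crystallinity limit would miss this change, whereas the glass-transition step shrinks as MAF is lost.

Preparation. Feedstock will be frozen in liquid nitrogen beforehand and ground cold. Unground pellets will serve as the reference, and both materials will be dried at room temperature.

Acquisition. Differential scanning calorimetry, with heat capacity calibrated, will be run on triplicate 5–10 mg specimens at 10 °C/min over 0–300 °C. We will analyze the initial heating, because processing history disappears on melting.

Step height. The glassy and rubbery baselines will be extrapolated to the transition midpoint, avoiding relaxation and cold-crystallization peaks. ΔCp is their separation (W/g) divided by the heating rate (K/s). Where the peaks cannot be avoided, a modulated run will supply the reversing signal instead.

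Calculation. With ΔHm as the melting enthalpy and ΔHcc as the cold-crystallization enthalpy, the fractions are:

- Xc = (ΔHm − |ΔHcc|)/(140 J/g)
- MAF = ΔCp/(0.405 J/(g·K))
- RAF = 1 − Xc − MAF

Decision. All three must agree with the reference. Powder showing lower MAF and higher RAF beyond measurement uncertainty fails, whatever its Xc. Provisional, untested tolerances are three percentage points for Xc and five for each amorphous fraction. We will adjust them to our repeatability, given that five points of MAF corresponds to just 0.02 J/(g·K).

Validation. Grinding without cooling may roughly halve degradation, but that estimate is weakly supported and may partly reflect particle size. We will therefore digest cold-ground and intentionally uncooled material from one sieve cut and check whether released product follows MAF.

Interpretation. MAF will not be treated as a maximum yield. The scans average over entire particles, so a pass cannot exclude changes confined to the surface where enzymes work.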